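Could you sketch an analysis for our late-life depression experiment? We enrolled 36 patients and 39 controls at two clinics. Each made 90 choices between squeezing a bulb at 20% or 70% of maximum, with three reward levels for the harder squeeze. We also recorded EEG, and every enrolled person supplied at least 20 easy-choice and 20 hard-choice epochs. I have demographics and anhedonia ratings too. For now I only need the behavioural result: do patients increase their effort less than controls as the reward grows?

A quick comparison of overall hard-choice percentages would miss your question, because groups with the same average can have quite different reward slopes. Treating all the trials as independent would also misstate your uncertainty. You need a group-by-reward interaction from a model that respects repeated measures.

That model can itself mislead when some people choose hard on every trial. If they are concentrated among patients, they inflate apparent willingness at low reward and can obscure a deficit at high reward, and one then counts them by group and reports fits with and without them. Not every lab finds this, so it should be checked against one's own data. Your epoch counts already do that, since everyone enrolled chose each option at least 20 times. You have no such subgroup and can proceed normally.

1. Build a table with one row per choice, coding hard as 1. Keep valid choices even where the EEG was noisy.
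2. Plot the proportion of hard choices at each reward for both groups.
3. Fit a mixed logistic regression to all 75 participants. Use group, reward, their interaction, age, sex and clinic as fixed effects, with random intercepts and reward slopes by participant. Treating reward as a factor avoids assuming a straight line.
4. Confirm that the model converges and that its predictions follow the observed proportions.
5. Give the patient-minus-control contrast and its confidence interval at each reward.
6. Make the group difference in the high-minus-low change your primary result, and state whether it is in probabilities or log odds.
7. As a secondary question, relate anhedonia to high-reward choices, allowing for diagnosis.

If patients show a smaller rise and the interval excludes zero, you can report that their choices were less responsive to reward on this task.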